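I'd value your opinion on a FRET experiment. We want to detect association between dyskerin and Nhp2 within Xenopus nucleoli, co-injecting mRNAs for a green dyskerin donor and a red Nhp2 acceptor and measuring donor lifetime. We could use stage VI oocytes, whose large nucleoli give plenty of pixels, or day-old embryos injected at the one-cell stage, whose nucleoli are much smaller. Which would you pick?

Your measurement needs two newly made proteins to take up residence in the same structure. If it was assembled before they were, each depends on its own predecessor moving out. One may be replaced readily and the other scarcely at all, so real partners need not meet there as labelled copies.

In an oocyte, your acceptor would gather in the nucleoli while your donor remained largely in the nucleoplasm. The red images would look reassuring, and you might read a lack of nucleolar FRET as a lack of association.

This division is a known property of these subunits. Tagged Nhp2 and Gar1 accumulate in oocyte nucleoli, and tagged dyskerin and Nop10 do not detectably, probably because the core sites are saturated and slow to exchange.

Pick the embryos, where dyskerin does accumulate. Try 100–500 pg of each mRNA, reduce to the lowest clearly visible doses, and image after gastrulation. Include donor-only embryos for your reference lifetime. Before interpreting any lifetime change, check each channel separately to confirm that both fusions are more concentrated in nucleoli than in the surrounding nucleoplasm.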